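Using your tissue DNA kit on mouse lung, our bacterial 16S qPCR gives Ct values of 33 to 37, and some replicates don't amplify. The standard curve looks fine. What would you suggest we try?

Most likely you are working at the detection limit. Healthy mouse lung carries very few bacteria, and Ct values of 33 to 37 with dropouts are typical of a few copies per reaction or of reagent background. First run extraction blanks and no-template controls alongside the samples. If the blanks give similar values, you can't yet attribute the signal to the lung.

The next suspect is interference from mouse DNA or carried-over inhibitors, which a clean standard curve won't reveal. Spike about 1,000 copies of standard into lung extract and into water, and also test the extract at 1:5 and 1:10. A delay of more than about one cycle in the spiked extract, or an unchanged or earlier Ct on dilution, indicates inhibition. Start with around 100 ng of DNA per reaction, stay within the column's tissue limit (often about 25 mg), and dry spin before eluting.

Incomplete lysis is the third possibility, since proteinase K alone opens Gram-positive bacteria poorly. Bead beat with 0.1 mm zirconia beads for two 45 second bursts, cooling between them, or pretreat with 20 mg/mL lysozyme for 30 to 60 minutes at 37 °C. Elute in 50 µL and pass the eluate through twice. To check recovery, add a tenfold series of intact Gram-positive cells to lung homogenate before extraction. Poor recovery without inhibition points to the extraction, and the series gives you a real detection limit. If these are infected mice with high plate counts, start here.

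If recovery is good and inhibition absent, the load is simply low. Pelleted lavage fluid or host DNA depletion can improve the ratio of bacterial to mouse DNA, though both lose some bacteria. A probe assay reduces nonspecific signal, and a species-specific assay avoids most reagent background if you know your organism. Droplet digital PCR helps with precision, but still needs blanks. Report samples indistinguishable from the blanks as not detected above background.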